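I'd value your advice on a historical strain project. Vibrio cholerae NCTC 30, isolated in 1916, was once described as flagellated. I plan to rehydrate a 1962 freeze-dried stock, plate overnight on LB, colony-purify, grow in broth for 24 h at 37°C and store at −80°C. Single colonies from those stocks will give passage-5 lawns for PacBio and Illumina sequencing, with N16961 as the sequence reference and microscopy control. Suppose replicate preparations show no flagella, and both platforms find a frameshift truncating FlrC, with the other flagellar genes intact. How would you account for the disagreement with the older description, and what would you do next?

I first ask what is being compared. The old description concerned an earlier culture, while these results concern a clone separated from it by subculture, freeze-drying and five passages. FlrC activates genes needed for the hook, basal body and core flagellin, so a truncation removing an essential domain would explain the missing flagella. Agreement between platforms makes sequencing error very unlikely.

Could the mutation have arisen during revival? Both platforms and the microscopy share one lineage, so their agreement cannot date it, and colony picking can fix a variant. But spontaneous flagellar knockouts arise at very roughly one per hundred thousand divisions or less. A few platings and one day in broth would need enormous selection to make a new mutant the likely pick. The 46 years before freeze-drying offered far more opportunity, with little need for motility during maintenance. Finding the same lesion in separately picked revival colonies would make a recent origin remoter still.

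I also wonder whether preparation could shear off flagella. N16961 controls for handling, though not perfectly for strain-specific fragility. Still, shearing would have to strip every NCTC 30 cell repeatedly while sparing the control, which is implausible beside a matching genetic defect.

My reading is that this stock lacks flagella, most likely because of an flrC mutation acquired before you received it, plausibly during early maintenance. The older description can therefore be correct too. I would go ahead, then amplify and Sanger-sequence flrC directly from leftover rehydrated material or another ampoule, expecting the frameshift to be there already. I would also check motility in soft agar, map the truncation onto FlrC's domains, and establish which culture and method the old description used. An earlier batch could narrow the date. I would report the frameshift as the probable cause, without claiming it was present in 1916.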